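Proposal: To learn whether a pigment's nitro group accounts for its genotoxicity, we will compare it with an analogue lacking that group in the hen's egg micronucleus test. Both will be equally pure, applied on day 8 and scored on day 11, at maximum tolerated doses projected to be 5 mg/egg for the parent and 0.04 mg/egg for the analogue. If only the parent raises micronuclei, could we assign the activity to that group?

Review: The modification changes how much can be administered as well as the structure. When one arm of a comparison is curtailed by lethality, lost activity is indistinguishable from insufficient exposure. Your analogue could remain genotoxic yet kill embryos before showing it, and the nitro group would be blamed without justification.

A day-8 negative capped by toxicity below 1 mg/egg may be false, as it is for benzo[a]pyrene. Retest with one day-9 dose. On limited evidence, and by no known mechanism, this can allow two to ten times more and reveal missed activity, whereas repeated dosing has no demonstrated advantage. Re-establish the analogue's limit, exploring above 0.4 mg/egg if solubility permits. Then run at least three doses up to it, with solvent and positive controls, and keep sampling on day 11.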